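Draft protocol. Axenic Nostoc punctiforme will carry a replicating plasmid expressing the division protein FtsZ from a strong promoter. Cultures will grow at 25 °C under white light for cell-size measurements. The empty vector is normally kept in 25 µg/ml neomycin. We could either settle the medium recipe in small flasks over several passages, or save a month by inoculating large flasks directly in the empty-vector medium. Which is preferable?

Comments. Carrying contaminants into large flasks would be the usual fear, but the stock is axenic. The weightier issue is that drug resistance is tied to a protein whose amount matters. Raising selection probably raises plasmid dosage, and the linked product can become lethal.

FtsZ might do this, costing you the entire large batch. That is unproven in Nostoc, but BolA-overexpressing Fremyella endures only around a tenth of the empty-vector dose, and early growth can suggest a limit about four times too high. Take the first route, expecting that you may need low single digits.

1. Prepare twofold neomycin dilutions from 25 to about 0.8 µg/ml, including plasmid-free cells at each.
2. Subculture several times, pelleting a sample at every transfer. Reject doses that give blue or pink supernatant.
3. Choose a dose with sustained growth and plasmid retention. If plasmid-free cells survive it, verify the plasmid frequently.
4. Confirm overexpression by immunoblot, then scale up both strains at that dose.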